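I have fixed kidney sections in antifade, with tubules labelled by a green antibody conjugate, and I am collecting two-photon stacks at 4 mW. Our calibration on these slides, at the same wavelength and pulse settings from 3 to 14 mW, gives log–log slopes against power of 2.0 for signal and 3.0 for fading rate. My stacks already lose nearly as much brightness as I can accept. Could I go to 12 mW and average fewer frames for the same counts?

Stay at 4 mW. The cubic bleaching rule misleads when it is borrowed for a dye that behaves differently, such as fixed DAPI near 590 nm, whose exponent appears to be 2 or less. Your exponent was measured on your own label and slides across the relevant powers, so the usual calculation holds. Tripling power gives 3² = 9 times the signal and 3³ = 27 times the fading rate. With one ninth as many frames, each finished stack receives three times the bleaching dose, which you have no room to accept.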